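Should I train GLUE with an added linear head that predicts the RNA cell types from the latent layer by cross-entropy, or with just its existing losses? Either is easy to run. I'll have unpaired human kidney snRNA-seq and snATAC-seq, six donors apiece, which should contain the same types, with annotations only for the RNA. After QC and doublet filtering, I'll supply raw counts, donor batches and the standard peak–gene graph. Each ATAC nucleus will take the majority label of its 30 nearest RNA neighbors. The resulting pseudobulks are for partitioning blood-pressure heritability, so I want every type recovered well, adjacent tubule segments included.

A vote among 30 RNA neighbors works when an ATAC nucleus lands where RNA nuclei of its own type lie. The important property is therefore agreement between the two embeddings, which cleaner RNA clusters do not guarantee.

Several differences between the datasets are already addressed. Donors differ, but there are six per modality and batch is modeled. Raw counts suit the likelihoods, doublet filtering reduces false intermediates, and the expected overlap in cell types limits forced matching of unrelated populations. Proportions may still differ, although an RNA classifier would not directly correct that.

The added head would introduce a new difference. GLUE uses a separate encoder for each modality, and only RNA nuclei have labels, so only the RNA encoder would receive the cross-entropy gradient directly. That loss keeps rewarding wider margins between annotated types, using any expression feature that separates them, whether or not accessibility has a counterpart. The ATAC encoder would have to follow through the guidance graph and adversarial alignment, and the adversary matches distributions without knowing which type is which.

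For distinct populations, such as podocytes and immune cells, this probably matters little. Adjacent tubule segments are more exposed, because distal convoluted, connecting and principal cells grade into one another and their annotations cut a partial continuum. The head could pull the RNA nuclei into separate islands while the ATAC nuclei remain between them or are pushed onto the wrong one. The vote could then hand much of a small segment to its larger neighbor. Mixed pseudobulks would blur the segment-specific peaks on which the heritability partition depends, in a part of the nephron central to blood pressure. Meanwhile, RNA classification accuracy would look excellent.

Supervision could help if the ATAC embedding followed faithfully, so the harm is a risk rather than a certainty. However, without ATAC labels, running both versions would offer no straightforward score for choosing between them, and the annotations already enter at the voting step.

Train GLUE with its existing losses and transfer the labels as planned.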